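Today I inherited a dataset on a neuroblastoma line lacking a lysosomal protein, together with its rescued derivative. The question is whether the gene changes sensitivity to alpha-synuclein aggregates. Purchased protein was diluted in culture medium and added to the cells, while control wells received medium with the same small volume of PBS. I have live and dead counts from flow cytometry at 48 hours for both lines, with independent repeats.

Can I simply divide by the control wells? With a knockout that affects protein clearance, I'd hesitate if the control were a transfected tag or a harmless variant. Making that protein can itself kill such cells, which lowers their reference value and masks both their sensitivity and its rescue. I would then need wells with transfection reagent alone to judge the controls against.

These cells got their protein from the medium, though. The control wells received a little saline and no construct to express, so they already represent each line's baseline. The standard vehicle normalisation will do.

My plan is to calculate live/(live + dead) for every well, then divide the treated value by the PBS value from the same line and repeat. I'll compare those ratios between knockout and rescue, treating the independent repeats as my replicates, and list the raw fractions as I normally would. If the rescue keeps a consistently larger share of its baseline viability, I'll report that the gene protects against this exposure.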